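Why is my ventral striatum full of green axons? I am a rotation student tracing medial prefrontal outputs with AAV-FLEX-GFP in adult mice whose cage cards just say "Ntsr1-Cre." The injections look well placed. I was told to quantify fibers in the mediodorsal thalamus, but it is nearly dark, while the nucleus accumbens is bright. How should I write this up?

You may be seeing a real projection from layer 5a. Ntsr1-Cre marks layer 6 corticothalamic neurons in motor cortex, but that does not reliably carry over to prefrontal cortex, where labs get different answers.

With GN220, labeling can consist of relatively few layer 5a cells, none in layer 6, and dense accumbens axons. With a line listed as GN209, it lies mainly in layer 6, with scattered layer 5 cells and strong thalamic axons. Ask your colony manager which you have. The evidence is thin and a founder effect has not been tested, so let your own sections decide.

Counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Layer 5a is the gap between the first two bands. Amplify GFP with an antibody, because native fluorescence misses thin fibers, and image both accumbens and thalamus. Count the labeled cell bodies before making anything of the dark thalamus.

Finally, inject the same virus into motor cortex in littermates. Ordinary layer 6 labeling there argues against faulty mice or virus. Report the line, layers and targets you actually observe.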